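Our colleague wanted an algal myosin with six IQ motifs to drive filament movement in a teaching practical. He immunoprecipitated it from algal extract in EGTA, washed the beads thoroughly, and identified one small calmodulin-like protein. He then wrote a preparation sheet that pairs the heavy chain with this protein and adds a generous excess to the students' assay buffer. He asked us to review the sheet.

Immunoprecipitates keep the partners that let go most slowly. Calmodulin itself may have washed off despite filling most of the working motor's sites in EGTA, and the proposed excess could compete with it and slow movement. He should compare precipitations in 1 mM calcium and 1 mM EGTA against an IQ-deleted control. Whatever they show, he should titrate calmodulin (0–10 µM) and his protein, individually and jointly, into calcium-free gliding assays. If calmodulin helps and his protein interferes, he should coexpress both but supplement only with saturating calmodulin.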